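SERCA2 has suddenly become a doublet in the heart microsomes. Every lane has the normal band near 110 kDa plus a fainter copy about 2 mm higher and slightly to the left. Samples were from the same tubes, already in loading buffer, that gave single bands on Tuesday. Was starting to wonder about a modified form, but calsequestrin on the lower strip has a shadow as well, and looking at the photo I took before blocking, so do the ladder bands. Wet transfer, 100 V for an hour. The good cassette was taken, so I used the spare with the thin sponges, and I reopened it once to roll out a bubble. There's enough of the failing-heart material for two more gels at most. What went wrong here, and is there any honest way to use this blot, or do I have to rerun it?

The gel and membrane almost certainly shifted against each other and printed twice. A modified SERCA2 couldn't duplicate the ladder or move sideways. Reopening the cassette probably moved the membrane after some protein had transferred on contact, or the thin sponges let it slip during the run. Your samples should be fine.

Check on the photo that the ladder shadows have the same offset as the sample shadows. If so, the blot is honest evidence of presence and approximate size, shown with both copies and the artifact stated. For a provisional comparison, box both copies together in every lane, treat calsequestrin identically, and see whether the main bands alone give the same answer. Don't trust the numbers if the shadow's share varies across lanes or it overlaps neighboring bands.

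For publication or a modest difference between groups, rerun, unless Tuesday's blot already covers the comparison. Use the good cassette, or add sponges or filter paper until the stack is snug. Lay the membrane once, roll before closing, and take a fresh one if it slips. Test the setup with ladder and control microsomes first, then spend one of your two gels and check it with Ponceau before cutting strips.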